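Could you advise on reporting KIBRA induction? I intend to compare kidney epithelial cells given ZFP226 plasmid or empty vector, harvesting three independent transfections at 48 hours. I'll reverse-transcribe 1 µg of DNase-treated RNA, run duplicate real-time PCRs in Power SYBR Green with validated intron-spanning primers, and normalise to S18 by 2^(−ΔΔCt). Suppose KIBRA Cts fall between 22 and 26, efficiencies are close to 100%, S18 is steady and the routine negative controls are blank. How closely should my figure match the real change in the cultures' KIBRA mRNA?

Let's start with what the dye sees. SYBR Green reports any double-stranded DNA, so primer dimers or off-target products could add to the KIBRA signal. That wouldn't cancel neatly, because a fixed background matters more in the lower-expressing sample and would shrink the apparent induction. To turn a true fourfold rise into threefold, though, we would need background equal to half the control's real signal. With Cts of 22 to 26, validated primers and blank negatives, that is unlikely. Dimers generally emerge much later, and even a product equivalent to Ct 35 would contribute only about 0.2% at Ct 26. Blank controls don't exclude off-target cDNA products, but primer validation and a single melt peak address those, while DNase and intron-spanning primers deal with genomic DNA.

Next we ask whether the two groups convert RNA into signal differently. Both are transfected, both supply 1 µg of RNA, and we compare the same amplicon, so reverse-transcription yield should largely cancel. S18 is steady, giving us no sign that ZFP226 moves the denominator. A small departure from perfect efficiency does remain, but it compounds only over the Ct difference. If the true efficiency is 95%, we overestimate by about 5% across two cycles and 11% across four.

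So we should expect your figure to track the real change closely, roughly within 10–25%, allowing for that efficiency error and a few tenths of a cycle of measurement scatter. Report the 2^(−ΔΔCt) value as the fold change in KIBRA mRNA relative to empty vector at 48 hours, normalised to S18, with its interval calculated on the Ct scale from the three transfections. It is an average over transfected and untransfected cells, which is exactly the culture-level change you asked about.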